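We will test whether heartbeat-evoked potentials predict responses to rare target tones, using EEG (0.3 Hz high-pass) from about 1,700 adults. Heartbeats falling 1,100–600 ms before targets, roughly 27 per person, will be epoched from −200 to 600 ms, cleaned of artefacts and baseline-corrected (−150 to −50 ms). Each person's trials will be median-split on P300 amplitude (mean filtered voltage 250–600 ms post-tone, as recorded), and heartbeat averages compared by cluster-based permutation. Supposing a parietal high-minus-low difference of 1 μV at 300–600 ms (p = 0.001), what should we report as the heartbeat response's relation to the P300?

The P300 is measured as recorded, with no pre-tone baseline, so the split sorts trials by background voltage as well as by tone response. The late heartbeat window lies only about 0.6–1.1 seconds before the P300 window, and a 0.3 Hz high-pass leaves fluctuations correlated over such intervals. Subtracting the earlier heartbeat baseline removes an offset but leaves the slope. Since single-trial background activity is roughly several microvolts or more, selection alone could readily produce 1 μV. A large sample makes this bias more significant, so p = 0.001 offers no protection.

We should therefore report only that pre-tone EEG differs between high and low trials, with no relation to the heartbeat response yet established. We will repeat the analysis with surrogate heartbeat times in the same pre-tone window, keeping trial labels, and subtract the mean surrogate difference from the real one in each participant. Applying the same split to tone-free stretches will show what sorting alone produces. Only a difference surviving these controls would support a heartbeat-related association.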